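Dear student,

A mouse geneticist naturally takes wild-type littermates to be normal. But when both parents carry a disabled copy of Dio3, even genetically normal fetuses can be delayed, possibly through altered hormone exposure. Comparing within the litter cancels whatever the whole litter suffers.

Microscopists meet something similar when they define a neuron's drug response as anything exceeding its response to buffer. After sensitisation, the squirt of buffer can itself excite cells, raising the bar and concealing drug responders. In each case the yardstick already contains some of the effect.

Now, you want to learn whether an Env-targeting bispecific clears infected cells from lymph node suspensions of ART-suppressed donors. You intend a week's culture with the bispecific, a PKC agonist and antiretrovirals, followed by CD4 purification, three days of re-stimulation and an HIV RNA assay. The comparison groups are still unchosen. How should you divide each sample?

Any closely matched control will share a strong background treatment, and a shared influence both cancels out and can leave little room for more. The agonist surrounds your cultures as the pregnancy surrounds the litter. Like the excitable buffer baseline, it could set a bar that real activity fails to clear.

With blood cells, PKC agonist alone lowers re-stimulated RNA in some donors, for reasons still unsettled. I can only suspect this in nodes, so split every sample four ways, in replicate: vehicle, agonist, agonist with irrelevant bispecific, and agonist with active bispecific. Re-stimulate equal viable numbers. The last pair measures your molecule, and the first tells you how to read it. Wherever agonist lowers RNA beyond replicate variation, keep the donor but call a null inconclusive.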